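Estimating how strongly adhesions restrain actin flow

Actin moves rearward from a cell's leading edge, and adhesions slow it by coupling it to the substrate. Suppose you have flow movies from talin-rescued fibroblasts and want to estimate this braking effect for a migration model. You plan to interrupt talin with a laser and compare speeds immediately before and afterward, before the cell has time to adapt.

The estimate depends on rapid disconnection, since lingering links make braking look too small. Photocleavable PhoCl and PhoCl2c are tempting, but tension does not assure their quick release, even in intense light. Instead, rescue null cells with talin split after residue 447 and bridged by AsLOV2-Zdk2, which sustains ordinary talin loads for minutes in darkness. Select V416L, whose sluggish rebinding limits reconnection. Deliver repeated 458 nm pulses at about 3 mW/cm², avoiding 488 nm imaging. Once the labeled halves separate, subtract baseline speed from the new speed.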